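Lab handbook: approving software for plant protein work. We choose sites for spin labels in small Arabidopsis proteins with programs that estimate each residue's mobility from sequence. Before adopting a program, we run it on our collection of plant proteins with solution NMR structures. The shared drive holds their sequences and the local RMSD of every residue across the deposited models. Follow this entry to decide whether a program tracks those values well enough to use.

1. Run PSIPRED and score coil 3, strand 2 and helix 1. Loops usually vary most, so merely finding them earns a positive correlation, even after adjusting for disorder.
2. For each protein, correlate both this rule and the program with RMSD. Use Spearman correlation with averaged ranks, because the rule produces many ties.
3. Approve the program only if the paired differences favor it in a Wilcoxon signed-rank test, since a higher median can be chance.
4. Regard about 0.7 as excellent, because even structure-based simulation typically gets no further.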